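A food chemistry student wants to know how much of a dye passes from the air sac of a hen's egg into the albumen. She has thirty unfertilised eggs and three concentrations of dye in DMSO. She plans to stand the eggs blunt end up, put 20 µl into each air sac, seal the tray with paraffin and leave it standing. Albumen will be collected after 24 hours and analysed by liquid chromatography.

**1. The usual approach is to inject a standing tray and seal it afterwards. When is that flawed?**

It is flawed when DMSO goes into the air sac above a living embryo at around day 4. Even a few minutes upright reportedly increases mortality, probably because the embryo floats on top of the yolk, directly under the concentrated solvent. Unequal waits can then pass for differences in toxicity. Such eggs should each be sealed and laid horizontally before the next is touched, and incubated that way. The warning comes from practical experience, and its mechanism is unconfirmed.

**2. Does this student need to change her plan?**

She does not. Her eggs are unfertilised, so there is no embryo for the solvent to injure, and her outcome is a dye concentration. Rushing each egg onto its side would protect nothing. A standing tray is convenient and keeps the droplet on the membrane she wants to study, in the same orientation for every egg.

**3. How should she carry out the work?**

She should candle the eggs, reject cracked ones and mark the air sacs. She then assigns them at random to the three concentrations, keeping a few for DMSO alone as analytical blanks. With the tray upright, she disinfects and drills the blunt ends and places 20 µl on each inner membrane, noting the time. Any egg with a punctured membrane should be replaced, since dye could enter the albumen directly.

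She can then seal the batch and leave it standing at a constant temperature. At 24 hours after each injection, she separates, weighs and mixes the albumen, taking care to keep the stained membrane out. She extracts a portion and measures it against standards prepared in blank albumen. Concentration multiplied by albumen mass, divided by the amount applied, gives the fraction transferred.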